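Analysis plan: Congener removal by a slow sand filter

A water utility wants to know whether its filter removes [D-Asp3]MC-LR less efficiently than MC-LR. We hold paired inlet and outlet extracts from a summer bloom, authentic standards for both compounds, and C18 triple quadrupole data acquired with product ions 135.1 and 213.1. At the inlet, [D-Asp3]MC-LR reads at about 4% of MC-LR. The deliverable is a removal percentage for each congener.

The natural first step is to divide the existing outlet concentrations by the inlet concentrations. However, abundant MC-LR can be accompanied by isomers lacking an Adda backbone methyl, which coelute with [D-Asp3]MC-LR and share both monitored ions. Retention and ion ratios can pass while the calculated removal describes a mixture. The bias cancels only if it is proportionally the same at both ends.

1. We will reinject the extracts, quantifying [D-Asp3]MC-LR on 981.5 → 539.3 and qualifying on 375.2. These fragments together locate the missing methyl.
2. We will monitor 553.3, 361.2 and 585.3, whose coincidence under the analyte indicates the Adda variants.
3. We will confirm separation from [Dha7]MC-LR, which shares 539.3 and elutes near MC-LR.
4. We will calibrate 539.3, 375.2 and 135.1 separately. The first two should agree, and an excess on 135.1 suggests hidden isomers. Their typical abundance is uncertain, so we will check both sampling points.
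5. We will calculate removal as 100 × (1 − outlet/inlet), using the 539.3 concentrations for [D-Asp3]MC-LR.

The selective ions are weaker and need their own quantitation limits. Outlet values below those limits will give minimum removals.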